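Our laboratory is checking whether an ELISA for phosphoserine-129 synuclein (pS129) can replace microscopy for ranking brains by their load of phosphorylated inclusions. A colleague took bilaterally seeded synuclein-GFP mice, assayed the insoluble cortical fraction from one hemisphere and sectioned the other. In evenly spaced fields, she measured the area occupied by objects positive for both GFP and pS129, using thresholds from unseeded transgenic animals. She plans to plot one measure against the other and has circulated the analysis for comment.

Accepting only double-positive objects is the customary rule, and its weakness is that it misses the small group of GFP inclusions without pS129. Those often accompany pyknotic nuclei, so the rule understates death among inclusion-bearing cells. For that question, one would find inclusions by their GFP shape and read the antibody afterwards.

Her stated quantity, though, is the load of phosphorylated inclusions, and the ELISA detects the same modification. An inclusion without pS129 falls outside what either measurement is meant to capture. She draws no conclusion about the fate of the host cells, so the rule removes nothing she needs. Adding negative inclusions would only make the two measurements less comparable.

She should keep her masks. For each mouse, she should divide the double-positive area by the cortical area sampled, pair that value with the ELISA reading, and calculate a rank correlation across animals. The usual check that samples lie within the assay's working range applies. With the axis labelled as pS129-positive inclusion area, the analysis is ready to proceed.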